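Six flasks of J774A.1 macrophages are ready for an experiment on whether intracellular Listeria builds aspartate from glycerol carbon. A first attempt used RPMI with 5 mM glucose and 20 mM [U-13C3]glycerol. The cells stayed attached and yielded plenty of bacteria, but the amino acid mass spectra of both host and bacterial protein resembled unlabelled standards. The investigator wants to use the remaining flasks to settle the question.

Bacterial labelling requires both delivery through the host and bacterial consumption. Roughly, signal = delivery × use, so zero signal reveals nothing about use if delivery fails.

Blank host protein suggests such a failure, which even 2.5 mM glucose can apparently cause. The mechanism is unproven, so keep one glucose-fed comparison.

Delivery thus calls for removing glucose, while host health requires keeping that interval short. It follows that you should grow cells with glucose, wash at infection, supply glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine, and measure both fractions after about six hours.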